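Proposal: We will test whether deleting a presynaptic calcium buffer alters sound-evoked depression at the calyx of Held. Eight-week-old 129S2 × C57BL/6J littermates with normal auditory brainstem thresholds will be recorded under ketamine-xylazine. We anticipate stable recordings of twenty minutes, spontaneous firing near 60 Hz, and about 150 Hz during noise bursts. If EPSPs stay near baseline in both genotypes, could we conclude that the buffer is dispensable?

Review: Most readers will ask whether the mice can hear the stimulus, but the normal thresholds answer that. My concern is that the stimulus adds more of something present throughout the control period. Whenever a system provides its own input, an extra dose understates what that input does. Plant biologists meet this when a methylating enzyme fails to affect a DNA element that depends on methylation, probably because the leaf has methylated it first.

In this proposal the input is spikes, and the synapse handles some sixty a second before the loudspeaker comes on. It is probably tonically depressed by then. Ratios to that baseline will crowd toward one in both genotypes, and the buffer could be declared dispensable when it matters. I would regard the flat result as inconclusive.

These hybrids show very little sound-evoked depression, whereas C57BL/6J mice, which fire less than half as fast in silence, depress by about 30%. Please breed littermates on pure C57BL/6J and record at 30–60 days, retaining the hearing test. Plot each cell's depression against its spontaneous rate, and compare genotypes separately below and above 20 Hz. Before interpreting any null result, show that firing rates match between genotypes and that quiet wild-type cells drop to roughly 60% of baseline.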